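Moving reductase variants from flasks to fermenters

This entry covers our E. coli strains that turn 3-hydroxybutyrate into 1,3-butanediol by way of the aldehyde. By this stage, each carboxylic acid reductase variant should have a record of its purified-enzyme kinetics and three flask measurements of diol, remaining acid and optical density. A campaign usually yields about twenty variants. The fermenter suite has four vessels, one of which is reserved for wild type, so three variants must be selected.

1. Pass all variants that grow normally and roughly match or exceed wild-type titer, allowing for replicate variation. Low-flux flasks reveal failures but can hide aldehyde overload.
2. Disregard remaining acid when shortlisting. An overactive enzyme can also leave acid, because surplus aldehyde harms cells and can be oxidized back.
3. Tabulate kcat × S/(Km + S) across plausible substrate concentrations (S), together with kcat/Km, as fractions of wild type. Similar titers can conceal very different activities.
4. Always book a vessel for the slowest passing variant. Even one about ten times less efficient may win by letting aldehyde removal keep pace.
5. Give the other vessels to the best flask producer and the variant filling the largest activity gap. Evidence favoring slow enzymes is sparse, so cover the range even when titers tie.
6. Record diol, acid, density and, where practical, aldehyde over time. If slower strains grow and convert better, reduce expression of a fast enzyme to check for overload.
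7. Confirm the winner in replicate and in fed-batch before further engineering, because feeding can still cause a stall.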